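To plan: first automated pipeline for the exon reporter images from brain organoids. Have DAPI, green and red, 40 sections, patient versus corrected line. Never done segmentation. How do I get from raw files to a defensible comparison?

I'll segment nuclei on DAPI and measure both colors per cell in QuPath, which needs little coding. I'll import raw files through Bio-Formats, confirm matching acquisition settings, and outline tissue blind to genotype, excluding folds and necrotic cores.

I'll start with built-in cell detection, expanding 2 microns for a cytoplasmic reporter, and check it against hand counts in six crops spanning both lines. If crowded nuclei merge, I'll switch to StarDist or Cellpose.

With settings frozen, I'll subtract background, drop saturated cells, select expressing cells on summed signal, and export red/(red + green).

My n is organoids, not sections, so I'll plot one median per organoid and compare lines within differentiation batches, ideally three or more. Matching regions matters too, since a different cell mix could mimic a splicing change.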